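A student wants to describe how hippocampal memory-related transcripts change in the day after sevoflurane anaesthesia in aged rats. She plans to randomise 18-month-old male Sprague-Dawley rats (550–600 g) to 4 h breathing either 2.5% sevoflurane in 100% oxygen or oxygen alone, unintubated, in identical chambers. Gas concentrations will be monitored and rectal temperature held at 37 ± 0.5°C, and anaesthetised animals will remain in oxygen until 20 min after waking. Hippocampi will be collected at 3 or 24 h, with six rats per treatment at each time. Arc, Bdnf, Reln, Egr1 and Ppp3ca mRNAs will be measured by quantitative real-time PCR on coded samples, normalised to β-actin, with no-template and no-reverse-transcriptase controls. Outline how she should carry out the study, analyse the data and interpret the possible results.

Four hours of unintubated anaesthesia can cause carbon dioxide retention and hypotension, either of which could affect transcription. However, 2.5% sevoflurane is a moderate dose, oxygen makes hypoxaemia unlikely, and temperature is controlled. Mild disturbances form part of the anaesthetic experience being described, and would undermine only a claim of direct action on neurons. Breathing and oxygen saturation should still be recorded.

Arc and Egr1 respond within minutes to handling and novelty, enough to obscure a treatment effect. Chamber habituation, matched oxygen exposure, quiet recovery and rapid dissection keep this small.

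The design is therefore suitable. She should time collection from the end of exposure, match treatments for clock time, freeze hippocampi promptly, and confirm RNA integrity, primer efficiency and stable β-actin Ct values. Each gene's ΔCt should be analysed by treatment, time and their interaction, allowing for five genes, and reported as fold change with confidence intervals against time-matched controls. A difference only at 3 h suggests a transient response, one at both times a sustained response, and one only at 24 h a delayed response. Null results leave modest changes possible. The findings would describe transcripts after sevoflurane anaesthesia in oxygen, without establishing memory impairment.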